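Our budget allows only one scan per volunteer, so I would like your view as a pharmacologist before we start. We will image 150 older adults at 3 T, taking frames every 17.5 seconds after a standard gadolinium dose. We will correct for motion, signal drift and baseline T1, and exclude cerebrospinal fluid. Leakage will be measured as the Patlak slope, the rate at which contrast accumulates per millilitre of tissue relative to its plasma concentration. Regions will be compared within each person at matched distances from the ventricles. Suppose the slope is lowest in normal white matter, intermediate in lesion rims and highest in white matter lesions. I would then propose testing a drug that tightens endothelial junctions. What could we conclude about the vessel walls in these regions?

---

The Patlak slope reflects leakage only if delivery is not limiting, so reduced blood flow in lesions is the first thing to consider. White matter plasma flow is around 0.1 millilitres per millilitre per minute, while subtle leakage is around 0.001 or less. Even with flow halved, only about 2% of the contrast escapes, so delivery is ample. Your 17.5-second frames will blur the first pass, but are adequate for such slow accumulation.

The model also assumes that contrast does not return to blood. With an extracellular fraction near 0.2, equilibration takes 200 minutes or more. The larger water space in lesions should therefore make little difference over an ordinary scan.

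The harder step is moving from tissue to vessel wall. The slope is permeability multiplied by vessel surface area per millilitre, so it tracks permeability only where that area is comparable. Lesions can lose capillaries, while surviving vessels in lesions or rims may dilate, and matching ventricular distance controls neither. Findings on such changes differ between labs, even on whether lesions and rims hold more or less plasma. If lesions have half the surface area, your slope ratio understates their permeability increase twofold. If rims have more surface, their slope could rise with entirely normal walls. Even a true permeability increase would not identify the route, since loosened junctions, increased vesicular transport and endothelial damage can all admit gadolinium.

You could confidently conclude that leakage per volume of tissue rises towards lesions. Leakier walls within lesions are likely, but the size of that change and the ranking of the rims would remain uncertain. Before proposing the drug, compare regional plasma volumes from the Patlak intercept, which needs no extra scan. This is only a rough guide to surface area, because wider vessels have less wall per unit volume, but a higher slope with equal or lower plasma volume would support greater permeability. The drug study would then be a reasonable test of whether junctions are responsible, which these images alone cannot establish.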